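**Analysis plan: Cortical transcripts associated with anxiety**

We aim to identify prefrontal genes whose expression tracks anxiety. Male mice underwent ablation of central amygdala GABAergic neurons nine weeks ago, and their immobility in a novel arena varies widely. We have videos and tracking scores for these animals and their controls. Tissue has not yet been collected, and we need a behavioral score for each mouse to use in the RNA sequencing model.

The obvious choice is to regress expression on raw immobility, but that could identify seizure-responsive genes. This ablation can cause epilepsy within two months, and novelty may provoke seizures that leave mice motionless.

Before collecting tissue, we will therefore record video-EEG in both groups across several home-cage days, transfer and a fresh arena test. We will calculate immobility with and without the intervals from seizure onset to EEG recovery, and fit both scores. Because chronic epilepsy can itself alter behavior and transcription, associations in epileptic mice will not be labeled anxiety-specific.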